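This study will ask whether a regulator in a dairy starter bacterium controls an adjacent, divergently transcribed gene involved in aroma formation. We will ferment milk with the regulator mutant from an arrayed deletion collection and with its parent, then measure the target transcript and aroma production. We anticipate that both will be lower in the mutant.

Deletion mapping will precede analysis. In the E. coli Keio collection, the yqhC deletion also removes the start of neighboring yqhD, which gives us reason to check our own collection. Comparable damage could lower both measurements without any regulation.

We will sequence both cassette junctions and annotate both strands of the replaced DNA. A mutant missing target coding or control sequence will be reported as a combined disruption and replaced with a narrower deletion sparing the intergenic region. Only mutants with an intact target locus, compared with the parent and a cassette control, will support conclusions about regulation.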